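A microbiologist filling wells in agar would naturally assume that more antibiotic clears more bacteria. Yet a greasy peptide can leave a broad clear zone at a modest dose and none at a large one. Nobody knows why, since running out of solubility should merely stop the zone growing.

A cell biologist can be misled too. A plant extract diluted from ethanol may make intestinal cells leak at low doses while appearing harmless at high ones, possibly because its damaging ingredients precipitate. In both cases, a water-shy material does less when more is supplied.

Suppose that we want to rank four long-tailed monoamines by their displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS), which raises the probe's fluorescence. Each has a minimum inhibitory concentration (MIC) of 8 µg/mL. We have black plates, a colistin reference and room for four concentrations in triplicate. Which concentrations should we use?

These compounds are also partly greasy, and such materials may cluster when crowded, so a generous dose need not give the greatest response. Fluorescence corresponds to the clear zone or the leakage, and a strong binder tested high could be ranked as weak. The mixture may also stay clear, with no precipitate to warn us.

The useful range has to be learned from this assay. Singly charged amphiphiles can give a substantial signal at a quarter of their MIC, yet lose signal from about twice the MIC. Released probe probably gathers in mixed amphiphile–LPS micelles and quenches itself, which a control without LPS would miss.

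Use 1, 2, 4 and 8 µg/mL. The evidence covers few compounds, so first titrate one to 32 µg/mL with LPS present, and shift the series down if it peaks early. Report any declining points but omit them from fits, and rank the compounds at matched molar concentrations where their curves are rising.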